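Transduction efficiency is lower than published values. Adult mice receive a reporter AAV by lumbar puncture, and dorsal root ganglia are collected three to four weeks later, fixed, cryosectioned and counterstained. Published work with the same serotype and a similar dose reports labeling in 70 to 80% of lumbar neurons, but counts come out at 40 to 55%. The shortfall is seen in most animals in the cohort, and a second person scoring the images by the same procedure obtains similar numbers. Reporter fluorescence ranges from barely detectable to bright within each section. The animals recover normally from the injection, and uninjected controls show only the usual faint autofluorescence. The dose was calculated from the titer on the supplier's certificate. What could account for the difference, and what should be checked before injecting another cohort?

The likeliest explanation is a difference in detection. With fluorescence ranging down to barely detectable, the percentage depends heavily on the cutoff, and many published counts use antibody amplification. A second scorer following the same procedure would share that bias. Stain spare sections with an antibody against the reporter, using a far-red secondary to reduce autofluorescence, and set the threshold at about the 99th percentile of identically stained uninjected neurons. If counts approach 70%, the injections were fine.

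Compare counting rules at the same time. Score only neurons with a visible nucleus, analyze L3 to L5 separately, and check whether the paper counted all neurons or a subset. Large neurons often label better, and counting every profile overrepresents them. If you select neurons by a Nissl stain such as NeuroTrace, also search the reporter channel for skipped cells, since intensely expressing neurons can lose that stain at high doses. This alone is unlikely to explain your gap, but if you find any, add them to both the positive and total counts and check for tissue damage before raising the dose.

If the gap survives, suspect the effective dose. Titers can differ severalfold between laboratories, and vector is lost to plastic and repeated thawing. Have an aliquot retitered by ddPCR, ideally beside a lot known to work. Use fresh aliquots, low-binding tubes and diluent containing 0.001% poloxamer 188. Check that the promoter, mouse age and genome format match the paper too, since self-complementary vectors can considerably outperform single-stranded ones at the same dose.

Delivery comes next. Missed punctures usually give a mix of good and nearly blank animals, but consistent leakage could lower the whole cohort, and normal recovery does not confirm placement. Practice with dye or lidocaine, which should cause brief bilateral hindlimb weakness. Inject 5 to 10 µL slowly at L5 to L6, look for a tail flick on entry, and leave the needle in for 30 to 60 seconds.

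If all of that checks out, pilot the current dose against a two- to threefold higher one in three or four mice each, including ATF3 staining for neuronal stress, before committing a full cohort.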